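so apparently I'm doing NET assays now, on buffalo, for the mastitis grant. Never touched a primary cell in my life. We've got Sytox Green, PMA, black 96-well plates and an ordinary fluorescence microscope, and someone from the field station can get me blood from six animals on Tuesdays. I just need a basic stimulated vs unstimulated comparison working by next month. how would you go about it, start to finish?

I'd run a Sytox plate assay on isolated neutrophils and confirm it by microscopy. You'll need a fluorescence plate reader, so borrow time on one if necessary. Practise on two animals the first Tuesday, then scale up.

1. Request 10–20 ml of EDTA or ACD blood per animal, kept at room temperature, and arrange delivery so you can start within two to three hours of the first bleed. Cattle neutrophils begin dying within hours even in the fridge, so don't count on buffalo blood keeping longer without checking it against fresh cells by annexin V/propidium iodide staining.
2. Dilute 1:1 in PBS, layer over Ficoll 1.077 and spin at 400 g for 30 minutes with the brake off. Discard everything above the red pellet, which holds the neutrophils.
3. Lyse the red cells with cold sterile water for 30 seconds, then add an equal volume of 2× PBS. Spin at 300 g for five minutes, repeat if still red, and wash.
4. Resuspend gently in phenol red-free RPMI with HEPES and no serum, since serum nucleases degrade NETs. Aim for over 95% viability by trypan blue (which misses early apoptosis) and about 90% neutrophils on a stained smear.
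5. Seed 100,000 cells per well and rest them for 30 minutes at 37°C.
6. Set up triplicates with 100 nM PMA or matched DMSO, in 200 microlitres final. Include medium blanks and 0.1% Triton wells for total DNA. Dilute PMA freshly from frozen DMSO stock.
7. Incubate for three to four hours, add Sytox to 1 micromolar, and read after ten minutes at about 485/525 nm.
8. Subtract blanks and express results as a percentage of Triton. Compare paired means, with each animal as one replicate.

Sytox also stains dead cells, so run parallel wells on poly-L-lysine coverslips and look for spread webs and strands. Pipette gently, as NETs tear easily. Without a reader, score these coverslips blind across five to ten fields instead.

High unstimulated signal usually means rough handling or old blood. PMA can be a weak stimulus in ruminants, so if little happens, titrate 25–500 nM and try 5 micromolar ionomycin as a positive control.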